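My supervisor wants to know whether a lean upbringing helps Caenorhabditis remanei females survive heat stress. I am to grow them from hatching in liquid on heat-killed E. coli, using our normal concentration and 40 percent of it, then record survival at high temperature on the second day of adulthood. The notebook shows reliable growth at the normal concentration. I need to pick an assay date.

I cannot pick one until I know that 40 percent produces adults. In C. elegans, merely halving adequate heat-killed food can cause dauer arrest, though live food stretches much further. That is poorly documented, and my species needs its own check. Ordinarily I would cut food only after maturity, but upbringing is the question here. I will therefore rear larvae on this batch at 100, 75, 50 and 40 percent, count adults daily for a week, and use a reduced ration only if nearly all mature on it.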